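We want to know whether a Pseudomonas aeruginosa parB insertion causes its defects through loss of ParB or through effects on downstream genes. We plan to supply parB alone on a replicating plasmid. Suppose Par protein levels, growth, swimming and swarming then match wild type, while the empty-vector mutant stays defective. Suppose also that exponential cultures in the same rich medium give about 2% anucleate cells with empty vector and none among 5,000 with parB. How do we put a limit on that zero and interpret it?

Start with what produced the cells being counted. A normal blot can accompany failed rescue when wild-type genes are integrated by single crossover at the native locus of a P. aeruginosa parB null, though that rests on one unquantified observation. Here the copy is on a replicating plasmid, and the phenotypes themselves have recovered against an empty-vector control. The ordinary analysis applies.

1. Define p as the probability that a scored cell lacks a nucleoid. Medium and growth phase affect p, and both are matched here. Choose fields without regard to their contents, and treat cells as approximately independent.

2. Write down the chance of a zero. One cell contains DNA with probability 1 − p, so all N cells do with probability (1 − p)^N.

3. Find the frequency at which a zero would occur only 5% of the time. Setting (1 − p)^N = 0.05 gives N ln(1 − p) = ln(0.05), which is almost exactly −3.

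4. Simplify for rare events. Since ln(1 − p) is close to −p, the 95% upper bound is about 3/N.

5. Insert the count. For 5,000 cells, the bound is 0.0006, or 0.06%. Report the count and the bound together, because seeing none does not establish a true frequency of zero.

6. Compare with the control, scoring at least 1,000 of its cells. At 2%, a sample of 5,000 would contain about 100 anucleate cells. Even the upper bound for the complemented strain is roughly thirtyfold below that frequency.

7. Ask what the plasmid changed. It supplied ParB while leaving the insertion, and any polar effect, in place. Reverting the chromosome would repair both at once and could not distinguish them.

Accept the complementation, report an anucleate frequency below about 0.06%, and attribute the rescued defects to loss of ParB.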